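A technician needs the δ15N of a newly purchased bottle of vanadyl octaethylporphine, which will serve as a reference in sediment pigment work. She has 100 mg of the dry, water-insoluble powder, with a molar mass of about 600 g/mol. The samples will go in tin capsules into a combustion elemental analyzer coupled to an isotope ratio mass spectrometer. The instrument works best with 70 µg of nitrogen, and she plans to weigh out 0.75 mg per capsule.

Question 1. Does she need to allow for poor conversion or pretreat the powder?

Answer. No, she does not. That concern arises when dried porphyrin is oxidized to nitrate in aqueous persulfate. There, weakly basic recipes can give low yields, probably for lack of hydroxide, whereas 0.05 M persulfate in 0.5 M NaOH converts nearly all of this compound without ultraviolet exposure. Her capsules are going into a combustion furnace. The pigment burns in oxygen, nitrogen oxides are reduced over hot copper, and the nitrogen is measured as nitrogen gas. No aqueous reagent is involved, so there is no alkalinity to adjust. The ordinary assumption of complete combustion is appropriate.

Question 2. Is her planned mass correct?

Answer. Yes, it is. Each molecule contains four nitrogen atoms, making the nitrogen mass fraction (4 × 14)/600, or about 0.093. The required sample mass equals the target nitrogen mass divided by this fraction. Thus 70 µg divided by 0.093 gives about 750 µg, or 0.75 mg. Her supply is ample for replicates.

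Question 3. How should she carry out and check the measurement?

Answer. She should follow the normal procedure for an organic solid. First, she mixes the dry powder, weighs several portions on a microbalance, and folds each capsule tightly. Next, she loads empty capsules as blanks, along with two isotope reference materials that bracket the expected δ15N and contain similar amounts of nitrogen to her samples. She runs the usual combustion program, repeating the references throughout the sequence. She then corrects for any blank and drift and normalizes the results to the air scale. Finally, she confirms that the measured nitrogen content is near 9.3% and that replicates agree within the instrument's normal precision. She can then assign the mean δ15N to the bottle and report its uncertainty.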